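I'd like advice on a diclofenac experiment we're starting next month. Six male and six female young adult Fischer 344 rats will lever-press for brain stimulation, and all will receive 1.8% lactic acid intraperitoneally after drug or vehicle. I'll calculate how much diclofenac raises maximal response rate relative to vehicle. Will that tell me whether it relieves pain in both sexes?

You could wrongly conclude that diclofenac works only in females. In this strain, 1.8% lowers their maximal rate but not the males', leaving nothing to rescue in males. Moving everyone to 5.4% would slow the males but might suppress females for weeks. Because results differ between labs, try ascending concentrations in your own rats of each sex, starting at 0.9% and avoiding 5.4% in females. Confirm that original baselines return before any retest. Then test diclofenac at concentrations giving similar, partial drops, analyzing the sexes separately if those concentrations differ.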